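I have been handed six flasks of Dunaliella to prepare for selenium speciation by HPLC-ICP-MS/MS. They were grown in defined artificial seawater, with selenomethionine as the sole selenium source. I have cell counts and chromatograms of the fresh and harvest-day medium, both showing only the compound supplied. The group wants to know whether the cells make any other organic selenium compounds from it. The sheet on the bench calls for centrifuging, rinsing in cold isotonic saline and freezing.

Is saline enough here? It can fall short when algae have been grown on selenite. Some selenite clings to the cell surface, survives ordinary rinsing and gets counted as intracellular, which also makes the organic share look too small. For such cultures I would put 25 mM phosphate in each of three centrifugal washes and judge the effect from the extracts.

These flasks received only selenomethionine, though, and the medium still shows no selenite at harvest. There is no external pool of selenite for phosphate to displace. The compounds we are looking for are also undetected in the medium, so a little trapped liquid would not explain finding them in an extract. I have no reason to change the wash or spend culture on a phosphate comparison.

I will follow the bench sheet. I will spin the cells down cold, rinse them in saline matched to the medium, drain the pellets well and freeze them promptly. Then I will run the extracts with our usual blanks and standards and report any additional organic peaks per cell.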